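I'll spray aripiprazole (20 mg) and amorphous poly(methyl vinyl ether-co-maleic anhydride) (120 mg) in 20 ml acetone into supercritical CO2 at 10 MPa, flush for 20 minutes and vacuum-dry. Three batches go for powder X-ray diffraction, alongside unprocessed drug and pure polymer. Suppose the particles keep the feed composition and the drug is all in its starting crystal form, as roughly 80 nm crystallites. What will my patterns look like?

I start with 20 mg of drug in 140 mg of solids, or about 14% by weight. Could the polymer hide that? Laboratory diffraction typically detects roughly 1 to 5% crystalline material in an organic matrix, and this polymer absorbs X-rays weakly. If a strong reflection carries roughly 0.5 to 1% of the total scattering within 0.2°, while the polymer spreads its 86% over some 20°, the peak's height is comparable to the halo's. Dilution won't bury it.

Next I wonder about size broadening. With copper radiation near 20° in 2θ, the Scherrer width is about 0.9 × 0.154 nm divided by 80 nm, or 0.0018 radians, which is 0.1°. That resembles an ordinary instrumental width, giving perhaps 0.15 to 0.2° overall. I would need crystallites of around 10 nm or less to smear the peaks badly.

So I expect all three batches to show distinct aripiprazole peaks, at the same positions as the unprocessed drug, on top of the broad halo seen with pure polymer. Their areas should be roughly one seventh of the pure drug's for comparable mounts, with slight broadening lowering their heights further. Weak reflections may vanish and relative intensities may shift with reduced preferred orientation, but the drug will be recognisably crystalline.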